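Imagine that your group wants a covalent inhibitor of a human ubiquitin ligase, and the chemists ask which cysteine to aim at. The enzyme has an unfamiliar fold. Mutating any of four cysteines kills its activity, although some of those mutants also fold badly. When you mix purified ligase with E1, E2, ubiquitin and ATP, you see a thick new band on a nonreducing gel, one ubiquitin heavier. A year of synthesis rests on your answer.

Dead mutants cannot tell you which cysteine carries ubiquitin, so cut out that band. You may object that a thioester will never last through a digest. Much of it may be lost, but identification needs only a surviving fraction. Abundant thioesters, like serine esters, can be identified even after boiling and overnight trypsin.

What you must leave out is thiol reductant, which cleaves the bond. Leave out iodoacetamide too, since two additions weigh the same as diglycine. Search for 114.0429 daltons on cysteine, serine, threonine and lysine, and insist on accurate mass, fragments bracketing the residue, and no signal without ATP.

Support for this is still slim, so process a charged E2 and its charged active-site serine mutant alongside. If they work and your ligase fails, hydrolysis remains possible. Denature in SDS at room temperature, as you would any scarce sample, and consider three hours with Arg-C Ultra and Lys-C at pH 5 and 37 °C. That digest is unproven for diglycine, so compare it on your standards. Give the chemists a target once you have localised it.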